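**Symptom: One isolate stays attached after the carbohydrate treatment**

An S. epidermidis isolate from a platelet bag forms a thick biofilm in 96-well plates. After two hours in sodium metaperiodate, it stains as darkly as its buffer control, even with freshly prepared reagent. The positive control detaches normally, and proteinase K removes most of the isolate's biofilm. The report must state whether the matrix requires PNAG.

**Possible cause:** Either PNAG is dispensable or periodate has failed to break it apart. Neither the successful control nor the protease result separates these possibilities, because strains respond differently and a matrix may require both polymers.

**Remedy:** Expose washed wells to the PNAG hydrolase dispersin B (30 minutes, 30°C, 20 µg/ml), then stain. Clear removal relative to buffer establishes dependence on PNAG as well as protein. Without this test, leave PNAG dependence undetermined.

**Local check:** This failure appears in only some laboratories. Run both reagents on one plate to see whether yours is affected.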